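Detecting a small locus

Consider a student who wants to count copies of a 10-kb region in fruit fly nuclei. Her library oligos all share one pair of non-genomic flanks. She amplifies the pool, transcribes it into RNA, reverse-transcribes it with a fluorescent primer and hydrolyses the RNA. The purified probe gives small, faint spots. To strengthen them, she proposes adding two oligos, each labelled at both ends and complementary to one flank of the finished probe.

Her design is correct. Four secondaries are needed when a paint is applied as double-stranded PCR product, since the opposite strand brings two additional flank sequences. Reverse transcription followed by RNA removal leaves just one strand, so her two secondaries already cover every available flank. With the labelled primer, each molecule can carry up to 1 + 2 × 2 = 5 dyes. Reverse complements of those secondaries would have no probe flank to bind. She should order the proposed pair, hybridize and wash as usual, and count the spots.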